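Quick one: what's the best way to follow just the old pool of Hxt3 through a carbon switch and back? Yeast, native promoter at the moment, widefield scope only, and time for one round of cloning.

I'd tag Hxt3 at its C terminus with a green-to-red photoconvertible protein such as mEos3.2, keeping the native promoter. Convert just before the switch, and the old pool is red while anything made later is green. That matters most on the way back, when glucose turns HXT3 on again. It takes one PCR integration, and a widefield DAPI channel or 405 nm LED will usually do the conversion.

Grow to early log phase in low-fluorescence medium with 2% glucose, and stick the cells to a concanavalin A coated dish so you can change medium on the stage. Try conversion exposures from 5 to 60 seconds, and use the shortest that gives a good red rim and leaves cells budding normally. Wash three times into the new carbon source, follow for 2 to 4 hours, then restore glucose for another hour or two. Take only six to ten red images per field, since bleached signal is never replaced.

Include unconverted cells for background and converted cells kept in glucose, and measure bleaching with a rapid series of the same exposures. Score rim intensity in the original mothers, because the acidic vacuole can dim the signal. If you're looking for recycling, also try switching back after 30 to 60 minutes, as protein already in the vacuole lumen won't return.

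Before cloning, test your lamp on a borrowed mEos strain if you can. If conversion is poor, use HaloTag with a pulse of a Janelia Fluor ligand and a washout. That also lets you follow the old pool on a gel, though dye efflux can mean deleting PDR5. If you mainly want blots, Tet-off Hxt3-GFP is a good alternative, at the cost of native regulation. I'd avoid relying on cycloheximide, which can itself trigger transporter endocytosis. It can also stop internalized Fur4 returning to the surface when glucose is restored, though that may not hold for Hxt3.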